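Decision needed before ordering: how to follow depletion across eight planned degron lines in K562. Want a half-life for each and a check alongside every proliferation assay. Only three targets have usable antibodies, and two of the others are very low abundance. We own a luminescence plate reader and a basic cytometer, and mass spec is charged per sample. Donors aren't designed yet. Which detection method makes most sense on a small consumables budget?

I'd put HiBiT in all eight donors and use the lytic assay on your plate reader. It adds only 11 amino acids, needs no antibody, and is your best chance of measuring the two scarce targets. A fluorescent tag is cheaper to read and reveals nonresponding cells, but those two would probably disappear into autofluorescence. Its bulk can also weaken some targets before induction, shrinking the effect of depletion. Save mass spec for a final specificity check.

1. Place HiBiT at the exposed end of the degron fusion, and choose clones with every allele tagged, since untagged protein is invisible. K562 often has three or more copies.
2. Start with 10,000 to 20,000 cells per well in white plates, using more for scarce targets. Check linearity and subtract parental background. Small volumes in 384-well plates stretch the reagent.
3. For half-lives, treat for 0, 15, 30, 60, 120, 240 and 360 minutes in triplicate, staggering additions so everything is lysed together. Normalise to vehicle and fit an exponential decay with a plateau.
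4. Alongside proliferation assays, take an aliquot and divide its signal by the viable count from your cytometer, so fewer cells don't masquerade as depletion. Include parental cells with and without inducer, since even a small tag can affect growth.
5. Blot the three targets with antibodies once, to confirm that signal loss reflects loss of the whole protein.

Build one scarce target first. You need signal at least tenfold above background to measure 90% depletion comfortably.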